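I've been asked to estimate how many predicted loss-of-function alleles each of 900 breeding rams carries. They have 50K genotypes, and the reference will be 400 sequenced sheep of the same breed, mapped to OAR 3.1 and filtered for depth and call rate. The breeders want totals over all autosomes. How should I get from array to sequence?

I'll be filling in fine detail from scattered landmarks, and the amount of detail per landmark varies. Wherever there are many possibilities and few observations, different answers fit equally well. Checking each variant's quality won't reveal that, and an overall accuracy will bury it.

My landmarks are array markers, so the weak places are those with few markers and crowded sequence variants, probably from duplications, misassembly or extreme polymorphism. They could add many unreliable alleles to each ram's total. FImpute has a further, particular weakness: a few such megabases can abort a whole chromosome, leaving my totals short.

So I'll locate these regions before building inputs, counting variants and markers in 1-Mb windows against each chromosome's median. If I use FImpute 2.2, I'll remove the known obstacle, 70–74 Mb of chromosome 10, from reference, targets and map, then renumber the markers. If another chromosome aborts, its most extreme block comes out before the rerun. Other suspect windows stay in, flagged. I'll list alleles separately wherever cross-validated correlation is below about 0.7, and report removed intervals as untested.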